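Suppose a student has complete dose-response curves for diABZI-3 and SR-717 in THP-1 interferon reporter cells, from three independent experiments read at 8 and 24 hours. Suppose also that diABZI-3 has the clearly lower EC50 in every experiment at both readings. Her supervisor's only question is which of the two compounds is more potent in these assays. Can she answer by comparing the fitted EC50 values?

Begin with what a well records. The agonist activates STING, signaling drives luciferase production, and the enzyme collects until the plate is read. The light at time t therefore reflects the history of signaling up to t. The concentration giving a half-maximal response inherits that dependence, so write it as EC50(t).

Now define R(t) = EC50 of SR-717 at t / EC50 of diABZI-3 at t. If diABZI-3's EC50 falls by a factor a between two readings, and SR-717's falls by a factor b, then R(late) = R(early) × a/b. The ratio is preserved only when a equals b. For this pair in these cells, a is far larger, and R rises by something like 70-fold between 8 and 24 hours. That causes trouble whenever someone takes the size of the gap at one endpoint as a general property of the compounds.

A ranking requires less. It depends only on whether R exceeds 1, or equivalently whether log R is positive. R can grow enormously without changing that sign. The supervisor wants only the ranking, and the student has the same order at both readings, so the growth of the gap cannot alter her answer.

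The ordinary comparison follows. First, she confirms that each fit follows its data from the lower plateau to the upper one. Second, within each experiment and reading, she subtracts the log EC50 of diABZI-3 from that of SR-717. Third, she summarizes the three differences at each reading by their mean and spread. Under the stated suppositions, all six differences are positive.

Neither an extra endpoint nor a phosphorylation time course is needed to settle this question. She should tell her supervisor that diABZI-3 is the more potent compound at both 8 and 24 hours.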